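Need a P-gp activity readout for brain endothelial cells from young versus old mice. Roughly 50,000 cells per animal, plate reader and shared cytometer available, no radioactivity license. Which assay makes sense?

Use rhodamine 123 efflux on the cytometer, which needs few cells and lets you exclude contaminants. Assay fresh isolates, since P-gp falls in culture.

Load at about 0.5 µM for 30 minutes at 37°C, wash cold and split three ways. Keep one on ice, and incubate two dye-free at 37°C for 45 minutes, with and without 1 µM valspodar. Stain cold for CD31, CD45 and viability, and collect at least 2,000 live endothelial cells per tube. Compare inhibited-to-uninhibited median ratios, which help control for age-related mitochondrial differences in loading.

Run both ages together, and pilot on pooled cells, including an unstained control because autofluorescence rises with age.

If washing loses too many cells, use no-wash calcein-AM uptake with the same inhibitor. In that case, check that lysates from both ages hydrolyze the dye at similar rates, since faster hydrolysis can mimic weaker pumping even in the ratio. The plate reader is better reserved for cultured monolayers.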